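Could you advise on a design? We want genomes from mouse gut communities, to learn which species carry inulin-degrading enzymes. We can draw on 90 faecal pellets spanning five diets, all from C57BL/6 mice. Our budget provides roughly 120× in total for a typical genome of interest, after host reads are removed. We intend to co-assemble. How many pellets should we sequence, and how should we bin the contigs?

Most people would ask about mouse DNA eating the budget, but your figure already allows for that.

I'd look instead at the fixed total, which makes every added sample thin out the rest. As tallies approach zero, chance accounts for more of their variation, and calculations that assume a smooth signal become unreliable.

Using every pellet leaves about 1.3× each. A binner such as CONCOCT, which clusters logged coverage after adding pseudocounts, could then misplace short contigs. You might credit an inulin enzyme to the wrong species, or miss it in its true owner.

Because many shallow samples can lower the accuracy of coverage-based binners, choose the number and the software together. For CONCOCT, start with about 15 pellets, three per diet, at 8× each, and keep a separate coverage column for each pellet after co-assembly. If you need all 90 to catch occasional colonisers, fit a multinomial mixture to the raw read counts, as MetaGen does, using contigs over about 1 kb.

Labs differ on whether they see this penalty, so test it before ordering. Simulate a similar community at 120×, divided among 5, 10, 20, 40 and 80 samples, and compare your binner's precision, recall and adjusted Rand index.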